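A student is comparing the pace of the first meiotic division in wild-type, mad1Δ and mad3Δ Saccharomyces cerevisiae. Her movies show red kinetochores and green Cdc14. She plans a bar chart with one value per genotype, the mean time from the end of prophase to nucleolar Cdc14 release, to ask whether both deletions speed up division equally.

Question 1: Which bar could mislead her?

The mad1Δ bar could. Cells lacking Mad1 or Mad2 often release Cdc14 even before metaphase I kinetochore splitting, whereas mad3Δ preserves the order.

Question 2: How should she identify anaphase I?

She should image Rec8-GFP in place of Cdc14-GFP and mark when most of the signal suddenly and lastingly drops.

Question 3: Is one bar per genotype then enough?

No. Losing Mad1 or Mad2 delays metaphase entry but shortens metaphase. She should plot kinetochore reclustering to splitting, and splitting to Rec8 loss, separately.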